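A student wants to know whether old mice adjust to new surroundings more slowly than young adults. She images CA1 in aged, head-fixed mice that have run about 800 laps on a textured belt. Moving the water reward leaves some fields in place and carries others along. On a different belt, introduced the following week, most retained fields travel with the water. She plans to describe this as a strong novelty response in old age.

**What else could explain the difference?**

The unfamiliar belt is also the second place where these mice have performed the task. CA1 can favor goal referencing in a second environment long after the first exposure. Novelty and order changed together, so her comparison cannot tell them apart.

**Which measurement would separate them?**

She should train to about 800 laps on the second belt with a fixed reward, then record roughly 100 laps on either side of a half-belt reward move. She then compares each mouse's staying, reward-following and intermediate fractions with its original baseline. Recovery favors novelty, and persistence favors history. Belt order should be counterbalanced, and mice retested only on their first belt will show what time and repeated moves contribute.

**Would a lasting bias demonstrate an aging deficit?**

No, because young mice might keep it too. She cannot assume that either, since support for persistence is limited to one tactile-belt setup. Findings vary between labs without a known cause, and the shift can be small in virtual reality. She must run both ages through the same schedule on her own apparatus.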